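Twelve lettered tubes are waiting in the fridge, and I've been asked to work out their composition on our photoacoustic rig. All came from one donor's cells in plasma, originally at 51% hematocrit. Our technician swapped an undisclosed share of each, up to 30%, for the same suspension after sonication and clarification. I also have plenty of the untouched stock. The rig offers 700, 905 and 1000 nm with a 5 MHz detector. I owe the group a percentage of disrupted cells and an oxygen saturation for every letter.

My first thought is that these tubes should be indistinguishable, since they hold equal amounts of absorber. That reasoning fails for dense blood in the near infrared. The hemoglobin I calculate will shrink by around one percent for every percent of cells disrupted, as though it were a hematocrit reading. Freed hemoglobin certainly still absorbs. Reduced scattering may be responsible, but that isn't settled.

So the untouched stock matters most, because every answer will be relative to it.

First, I'll spin some to confirm H0. I'll completely lyse and clarify another portion, then mix it back into stock at 0, 6, 12, 20 and 30% by volume. I need a separate hemoglobin assay on these and the lettered tubes, or pigment left in the discarded pellet could fool me.

Next, I'll read everything without moving the holder or detector, and divide the peak-to-peak amplitudes by fluence and gain. I'll pair 700 with 905 nm for disruption, and with 1000 nm for saturation.

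Each pair gives me two equations of the form P = εHb·a + εHbO2·b, with the extinction coefficients taken from tables. Their solution gives T = a + b and saturation b/T. With the stock's T0, the disrupted share is 1 − T/T0 and intact hematocrit is H0·T/T0. If a tube gave a ratio of 0.80, I'd provisionally write down 20% disrupted and about 41% hematocrit.

Then I'll fit my mixtures' estimates against their true values and read the letters off that curve, because the simple formula tends to overshoot at the high end.

This relationship hasn't been widely tested, so I'll spin the lettered tubes for comparison. Replicates will show whether my 6% mixture differs from stock at all. Disruption should nudge saturation up only slightly, but the absolute values may read low, so I'll check those on the spectrophotometer.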